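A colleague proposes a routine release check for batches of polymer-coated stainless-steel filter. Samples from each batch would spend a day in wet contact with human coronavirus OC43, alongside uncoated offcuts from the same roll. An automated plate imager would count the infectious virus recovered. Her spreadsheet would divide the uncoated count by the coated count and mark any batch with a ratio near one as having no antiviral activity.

The spreadsheet's label goes beyond what the ratio shows. Over a wet day, uncoated steel filter lowers recoverable OC43 by about 4.5 log, presumably through inactivation. Plastic loses less than 1 log. Automated counting leaves this gap unchanged, so a batch with a ratio near one could carry far less virus than an inert surface would.

Every run should include three sterile plastic dishes, inoculated, covered and incubated just like the samples, plus extra offcuts recovered immediately. The spreadsheet should convert counts to mean log₁₀ titres per cm² and show four differences. Immediate recovery minus plastic is natural decay. Plastic minus uncoated is the roll's own effect. Uncoated minus coated is the standard reduction, and plastic minus coated is the finished article's reduction, flagged as outside the standard.

That final value cannot certify the coating, because an uncoated roll could also do well against plastic. I would approve the check with these additions, relabel a tie as "no improvement over steel", and allow a coating claim only for batches that beat their offcuts.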